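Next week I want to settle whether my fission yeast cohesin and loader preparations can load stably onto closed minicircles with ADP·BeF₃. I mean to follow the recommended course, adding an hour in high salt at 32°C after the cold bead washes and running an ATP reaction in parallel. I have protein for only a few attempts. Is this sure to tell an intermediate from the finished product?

I have good grounds to expect it to. With these proteins and this analog, the gripping intermediate encircles DNA and survives cold salt washes, but it is lost during the warm hour. ATP-loaded cohesin stays on. If I stopped at the cold washes, I would count both and wrongly decide that hydrolysis is unnecessary. What I can't take for granted is how my own buffer, beads and ATP reaction will perform, so the controls deserve their share of protein.

I'll set up ATP, ADP·BeF₃ and no-nucleotide reactions, wash them in cold high salt and divide each three ways. One aliquot gets measured at once. One spends 60 minutes at 32°C in high salt, for which my 500 mM NaCl wash buffer is a reasonable first try. One sits in the same buffer on ice for 60 minutes. Then I'll compare the DNA left on the beads. I won't shorten the hour or settle for bench temperature, since the separation is known for that time and temperature together.

I expect the ATP signal to last and the analog signal to go. If the analog also goes on ice, time in salt was sufficient. If both last through warming, I have either a stable blocked product or too weak a challenge. If both go, I'll look at whether the conditions were too harsh, whether material came off the beads and whether ATP loading was incomplete. Saving the supernatants will help with that.

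Could linearizing the DNA serve as a backup? That is unlikely to help, as salt strips the intermediate from linear DNA too. I also need to write this up as qualitative evidence about stability, since it won't directly show where the DNA sits.

I'll spend the first batch on all nine samples, with the time and temperature unchanged.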